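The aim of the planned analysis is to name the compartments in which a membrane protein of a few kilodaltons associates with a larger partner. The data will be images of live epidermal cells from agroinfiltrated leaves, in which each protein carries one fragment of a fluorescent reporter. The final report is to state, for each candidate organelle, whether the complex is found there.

Base every location call on both reciprocal fragment pairings and on tags at both ends of the small protein. Two pairings can each produce clear fluorescence while one lacks a whole organelle, and switching ends can relocate the signal. A single controlled, fluorescent pair is enough only for detecting the interaction.

Acquire the pairings in parallel, with a marker for each candidate organelle. Equal parts of each strain, at a combined OD600 of 0.3 or less, with imaging on day three, make a reasonable starting point. Score cells whether or not their signal matches a marker.

Next, image the small protein by itself as N-terminal and C-terminal fusions to the complete reporter. Use a range of inocula, as the most dilute may leave a real site invisible. Include a brief dilution series for the split pairs too.

Tabulate organelles against configurations and publish the whole table. Report sites that recur across configurations as supported, mark those seen in only one as provisional, and reserve "not detected" for organelles that stay unlabeled throughout.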